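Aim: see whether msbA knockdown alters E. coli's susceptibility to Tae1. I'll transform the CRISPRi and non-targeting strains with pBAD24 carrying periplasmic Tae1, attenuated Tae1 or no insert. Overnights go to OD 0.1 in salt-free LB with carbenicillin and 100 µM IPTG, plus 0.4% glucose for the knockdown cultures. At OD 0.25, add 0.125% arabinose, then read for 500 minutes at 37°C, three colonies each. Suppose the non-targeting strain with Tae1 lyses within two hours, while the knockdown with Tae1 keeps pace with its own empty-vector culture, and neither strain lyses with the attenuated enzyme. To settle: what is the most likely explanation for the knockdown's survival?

Your two strains differ in medium as well as in msbA expression, because only the knockdown gets glucose. Glucose lowers cAMP–CRP activity, which both the pBAD promoter and the arabinose uptake genes need. You would be adding about 8 mM arabinose against 22 mM glucose, which should cut Tae1 expression by roughly tenfold to a hundredfold or more.

Could the glucose run out in time? At a rough consumption of 1 g/L per OD unit, growth from 0.1 to 0.25 uses about 0.15 g/L of the 4 g/L supplied. Over 90% remains at induction, and exhausting it would take several OD units of growth, which an MsbA-depleted culture in salt-free LB may never reach in 500 minutes. Meanwhile, the non-targeting strain induces within minutes. The empty-vector and attenuated controls cannot expose this difference, since they survive whether induced or not.

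Real protection is conceivable, because MsbA depletion could slow growth or alter wall synthesis. However, there are only about 1.3 doublings before induction, so unless the overnights also had IPTG, roughly 40% or more of the MsbA is still there. Depletion develops gradually, whereas glucose repression is in place from the start. Osmotic protection by glucose is a weaker candidate still, as it adds about 22 mOsm, compared with the 170 to 340 mOsm normally supplied by the salt in LB.

The knockdown most likely survives because glucose prevents it from making much Tae1, so this result would not establish resistance. Use glucose in both sets of overnights if you need to suppress leakiness, wash it out, and run both strains in identical glucose-free medium with IPTG, allowing several doublings for depletion. Confirm comparable Tae1 levels by immunoblot before lysis begins. Also include the non-targeting Tae1 strain with 0.4% glucose, which I expect to survive too.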